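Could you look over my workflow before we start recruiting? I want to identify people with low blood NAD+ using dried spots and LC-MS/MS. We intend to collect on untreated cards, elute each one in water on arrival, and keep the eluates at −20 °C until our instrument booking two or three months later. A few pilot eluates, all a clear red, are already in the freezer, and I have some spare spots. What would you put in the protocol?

The usual plan is to freeze the eluates and assume that NAD+ can only decay, but that assumption could hide the very people you want to find. Untreated cards can lose over a third within two days at room temperature, yet their water eluates can then read two to nearly three times higher after a couple of months at −20 °C. Surviving enzymes are the likely cause, so your priority is to inactivate them before storage.

1. Switch to guanidinium-coated cards, such as DMPK-B, if you can. A detergent coating does not prevent the rise. Refrigerate the cards and extract promptly, since even guanidinium cards lose about a fifth in a month at 4 °C.
2. Elute in water containing labelled internal standard. Either analyse at once or add two volumes of acetonitrile, giving 67%, before freezing. If you keep untreated cards, this is the change that matters most. The red colour you describe shows that protein has eluted, possibly including active enzymes.
3. Test card storage and extract storage separately for your real waiting times. Use several donors, including some with low NAD+. Calculate stability as 100 × stored concentration / initial concentration, and apply both a floor and a ceiling, such as 85–115%.
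4. Compare the complete procedure with paired blood extracted immediately, concentrating on values near your cutoff.
5. Do not clear anyone of deficiency using the pilot eluates without matching validation. Adding solvent, internal standard or new calibrators now will not reverse what has happened, and the rise varies too much for one correction factor. Extract the spare spots if you have validated their storage, and otherwise collect again.

The evidence for this effect is narrow. Its mechanism, its time course and its size in deficient people or at −80 °C remain unsettled, so carry out step 3 even if you find a colder freezer.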